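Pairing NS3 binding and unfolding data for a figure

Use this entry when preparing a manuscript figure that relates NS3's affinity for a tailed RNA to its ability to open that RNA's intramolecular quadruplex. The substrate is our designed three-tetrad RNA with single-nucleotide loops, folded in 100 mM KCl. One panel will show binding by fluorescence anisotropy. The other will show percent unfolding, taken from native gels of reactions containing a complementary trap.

1. Sample from time zero with and without NS3, to reveal what trap alone does.
2. Divide every band by its whole-lane signal. Omitting slow, intermolecular quadruplex inflates the duplex fraction.
3. Calculate unfolding as the starting intramolecular fraction minus the final one. Duplex misleads even after background subtraction, since with this kind of RNA, NS3 generates it as the intermolecular form declines, while the intramolecular band holds steady.
4. Plot that loss and its trap-only counterpart beside affinity, so the panel describes the intended fold. Caption a flat band "no detectable net intramolecular unfolding."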